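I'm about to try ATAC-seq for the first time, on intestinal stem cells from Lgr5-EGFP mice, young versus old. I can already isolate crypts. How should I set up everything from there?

I'd sort GFP-high cells and run Omni-ATAC the same day, using four or five sex-matched mice per age and processing young and old together. Practice on a young mouse first.

1. Digest crypts from the same intestinal segment in TrypLE with DNase and 10 µM Y-27632 at 37°C for 10 to 20 minutes, checking frequently. Wash thoroughly and filter at 40 µm.
2. Sort DAPI-negative, EpCAM-positive, GFP-high singlets through a 100 µm nozzle. Keep gates constant, since GFP-low cells are progenitors. The reporter is mosaic, so yields vary.
3. Pellet 20,000 to 50,000 cells, matching numbers across samples. Lyse for three minutes on ice in resuspension buffer with 0.1% NP-40, 0.1% Tween-20 and 0.01% digitonin.
4. Wash and spin at 500 g for ten minutes at 4°C. Note the tube's orientation, because the pellet is nearly invisible.
5. Tagment with 2.5 µL Tn5 in 50 µL for 30 minutes at 37°C with shaking, then column purify.
6. Amplify for five cycles, use qPCR to choose additional cycles, and check for a nucleosomal ladder after bead cleanup.
7. Sequence shallowly to confirm TSS enrichment, then aim for 50 million read pairs each.

If yields are low, 5,000 to 10,000 cells can work with less Tn5. Choose single-cell ATAC if you suspect that aging affects only a subset of stem cells.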